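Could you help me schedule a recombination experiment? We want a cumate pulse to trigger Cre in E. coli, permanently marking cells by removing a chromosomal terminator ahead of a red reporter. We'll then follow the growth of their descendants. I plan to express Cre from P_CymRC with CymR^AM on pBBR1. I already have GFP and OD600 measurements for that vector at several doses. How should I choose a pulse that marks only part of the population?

Most people would pick a low dose from the GFP curve and vary the pulse length. That assumes nothing happens before the pulse. Trace Cre can mark cells permanently during the starter culture, and your repressor makes this more likely. On pBBR1, its S110G and A171V substitutions weaken the off state and crowd the response into a smaller span of low doses. I would work in this order.

1. Change the repressor back to Ser110 and Ala171. This is the most important step. Preserve P_CymRC and the engineered cassette, including its optimized codons, because the resulting CymR^GV circuit tends to be quieter than even the canonical one.

2. Put GFP versions of the hybrid, evolved and canonical circuits into your strain on matching backbones. Support for the ranking is limited to one backbone and two species. Should yours differ, make reciprocal residue swaps to tell protein effects from promoter or codon effects.

3. Collect new curves with solvent alone and a few micromolar through about 200 µM cumate, continuing upward if there is no plateau. Use (fluorescence − blank fluorescence)/(OD600 − blank OD600). Consider background, full output and graded width individually, giving background priority here.

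4. Install Cre and blot uninduced cultures. Then use recombination as your sensitive enzyme readout, counting red cells without cumate against a reporter strain lacking Cre. Even the hybrid may give product when the enzyme is undetectable. If premature marking would spoil your timing, integrate the circuit in single copy and test again.

5. For the growth measurements, include the circuit without Cre and the backbone without the circuit, each with and without cumate. The repressor can change host physiology by itself, so untreated cells are not automatically neutral.

Once premature marking is acceptably rare, vary pulse length at doses within the new graded range, keeping an unpulsed culture alongside.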